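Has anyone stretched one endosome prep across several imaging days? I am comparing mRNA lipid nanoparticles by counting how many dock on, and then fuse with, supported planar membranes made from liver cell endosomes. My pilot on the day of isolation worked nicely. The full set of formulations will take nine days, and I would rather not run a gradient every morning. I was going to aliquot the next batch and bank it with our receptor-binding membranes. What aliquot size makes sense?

Temperature matters much more than aliquot size. If that bank is a −80 °C freezer, put your endosomes in the fridge at 4 °C instead, and draw enough for each day's membranes.

Binding preparations mostly need their receptors to survive. Yours also have to spread into a working bilayer, and after freezing they can form an irregular one on which particles land as usual but never fuse. You could end up rejecting good formulations.

Refrigerated endosomes should last up to two weeks, at the cost of around a quarter of their fusion permissiveness. That expectation is borrowed from Lassa pseudovirion work, so verify it for nanoparticles and liver cells. Use your pilot formulation as a standard, measuring fused over docked on day one and in every session, and look at whether the membrane is still smooth. Divide each candidate's efficiency by the standard's from the same day. Good docking alone proves nothing about fusion.

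If you really need frozen stock, freeze a small portion first and compare its appearance and fusion with unfrozen material from that batch.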